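Dear student,

Infecting immunodeficient mice is meant to show whether a bacterial gene matters only against adaptive immunity. Yet a feeble Borrelia mutant can match its parent there, probably because both approach a maximum burden. A smaller dose separates them.

Likewise, platelets spread on glass keep their shape when mild inhibition of their motor protein halves their pull, probably because shape requires little motor activity. Researchers must examine molecular packing instead. Both tests appear to level off too soon. Now to your plan.

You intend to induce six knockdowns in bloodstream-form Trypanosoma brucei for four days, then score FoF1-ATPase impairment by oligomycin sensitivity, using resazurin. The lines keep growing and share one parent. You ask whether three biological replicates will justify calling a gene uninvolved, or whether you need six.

Your verdict also rests on an outcome that a fraction of normal activity can sustain, which shrinks real differences. Viability is your bacterial burden or platelet shape, and the ATPase has ample reserve. Even strong depletion moves oligomycin's EC50 only about twofold, so with either number you could acquit milder defects.

Here the remedy is a different drug. Carboxyatractyloside blocks the carrier importing the enzyme's ATP and, on limited evidence, gives shifts of tenfold or more, for reasons still unproven. Pilot both inhibitors on an OSCP subunit knockdown and parental cells, with and without inducer, taking carboxyatractyloside into the millimolar range. Then choose your replicate number from its shift relative to the scatter.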